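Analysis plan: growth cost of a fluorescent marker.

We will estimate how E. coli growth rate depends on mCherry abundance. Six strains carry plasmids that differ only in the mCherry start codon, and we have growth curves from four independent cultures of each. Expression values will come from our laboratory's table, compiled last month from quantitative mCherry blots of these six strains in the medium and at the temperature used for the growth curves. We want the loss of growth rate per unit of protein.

We will use the tabulated values as the predictor. Start-codon strengths become unreliable when transferred to a different gene, where they can change severalfold and reorder despite identical upstream DNA. Our table was measured on mCherry in the very strains under study, so no transfer is involved and no new codon screen is needed.

We will estimate each culture's growth rate from the exponential part of its curve, average by strain, and regress those means on tabulated abundance. After checking the residuals for curvature, we will report the slope and its 95% confidence interval.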